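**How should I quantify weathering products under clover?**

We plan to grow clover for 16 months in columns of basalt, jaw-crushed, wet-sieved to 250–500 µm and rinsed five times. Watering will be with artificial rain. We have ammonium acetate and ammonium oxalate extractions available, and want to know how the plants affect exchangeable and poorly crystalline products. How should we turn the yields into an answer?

**Best answer**

You will need a baseline, and the obvious candidate has been through harsh preparation. When a reference has its own effect in the expected direction, subtracting it shrinks the answer. Fly researchers see this with an inactive control toxin that can itself weaken behaviour, making the deficit from the nerve-silencing version look smaller.

Your starting basalt is such a reference. Crushing probably leaves readily dissolved surfaces and fines, which disappear during leaching. Their loss offsets new products, so you could wrongly decide that none formed.

Rinsing does not prevent this. Fresh basalt can give both reagents more than basalt weathered for 20 months, so final minus initial may be negative and cannot measure secondary phases. Set up replicated unplanted columns now, with identical watering and duration. Extract everything alike, report initial and final extractable pools separately, and take planted minus unplanted as the clover's relative effect.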